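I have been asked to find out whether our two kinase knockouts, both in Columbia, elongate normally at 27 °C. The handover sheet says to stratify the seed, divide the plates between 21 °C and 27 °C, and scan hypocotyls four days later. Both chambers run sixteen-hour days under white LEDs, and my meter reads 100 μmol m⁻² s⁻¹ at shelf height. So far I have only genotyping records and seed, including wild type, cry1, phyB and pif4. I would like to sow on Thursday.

First I need a wild type that responds, and this combination will probably give me only about a fifth more length. Without long nights, CRY1 masks the response in young, brightly lit seedlings. A defective knockout could look just like its control.

So I must settle intensity, schedule and day length as one decision. I could keep the four-day schedule and dim to about 10 μmol m⁻² s⁻¹, where length should more than double. I could stay at 100, give everything four days at 21 °C, and move half to 27 °C for another four, which should more than triple it. Eight-hour days could also work in bright light without pre-growth, though I would compare short and long days here first. Since the chambers are shared, I will use the transfer.

Thursday's sowing becomes a pilot of wild type and cry1 at 10, 40 and 100, using neutral filters and both schedules. Wherever wild type responds weakly and cry1 strongly, I need less light or the cool start. After transfer, or in dim light, cry1 may well fall below wild type. That reversal rests on one allele in one laboratory, so I will check it, and I won't treat it as proof that CRY1 promotes warm signaling.

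For the main experiment I need at least 30 seedlings per group and three biological replicates. From mean lengths I will calculate 100 × (L27 − L21)/L21, then divide each knockout's increase by wild type's. I will plot millimeters too, since a tall baseline shrinks the percentage.

After transfer, pif4 should barely respond and phyB should keep about a third of the normal response. If we later want phytochrome signaling without cryptochrome interference, I will use four days of continuous monochromatic red at 10. There, phyB should barely respond and pif4 should keep around 40%.

My conclusions will apply only to the schedule I used, because transfer changes both age and temperature history.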